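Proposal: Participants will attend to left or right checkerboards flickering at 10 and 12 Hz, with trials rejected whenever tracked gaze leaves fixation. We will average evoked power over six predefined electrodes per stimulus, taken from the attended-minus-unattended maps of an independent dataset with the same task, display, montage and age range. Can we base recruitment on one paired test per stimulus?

Review: Glances towards the cued side are the usual objection, but the gaze criterion deals with them.

The calculation also commits you to a few sites in advance. That can fail when sites are chosen for their strong signal, since a manipulation may alter a pattern's shape while barely moving its summit. With lateral flicker, the response peaks opposite the stimulus, yet attention can act over the same-side hemisphere. A study built around peak electrodes could then recruit its full sample and miss the effect.

For that to happen, however, response strength must be standing in for the location of the change. Your electrodes come from maps of the attention difference itself, under matching conditions. Those data are also independent, so the new test is not circular.

Keep the six electrodes per stimulus, whichever hemisphere they occupy. Run an ordinary paired-test power calculation for the smallest effect of interest, allow for the two comparisons, and recruit that number.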